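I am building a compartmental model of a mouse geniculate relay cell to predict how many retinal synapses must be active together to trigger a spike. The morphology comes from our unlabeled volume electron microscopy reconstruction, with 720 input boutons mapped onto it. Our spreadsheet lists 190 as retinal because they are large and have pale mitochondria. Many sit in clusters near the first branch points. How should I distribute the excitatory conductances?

Before assigning any conductance, search the whole surface of those 190 boutons for incoming synapses. Any that is both postsynaptic and presynaptic is an F2 bouton, the dendritic terminal of an inhibitory interneuron. These overlap retinal boutons in volume and can have pale mitochondria, while their vesicle shape and synaptic symmetry may be unreadable. Each one mislabeled puts excitation where your cell has inhibition.

Then rebuild the input map as follows.

1. Grade mitochondria in all 720 boutons across adjacent sections as pale, dark, ambiguous or absent. Drop the size requirement, which can exclude real retinal inputs, and give new pale or ambiguous candidates the same surface search. Retain boutons lacking mitochondria and examine their axons.
2. Trace each remaining candidate. Accept it if it joins an axon with consistently pale mitochondria, and assign it to an interneuron if it joins a dendrite with release sites. Leave cut-off or doubtful cases unresolved.
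3. Reinspect the clusters. They may contain triads, in which a retinal bouton contacts an F2 bouton and both contact the relay cell. Where one listed retinal input receives a synapse from another, the recipient is probably F2.
4. For R accepted and U unresolved boutons, give the putative retinal fraction as R/720 to (R+U)/720, along with the number of pale F2 boutons. Tabulate by branch order and by X-like (triad-bearing) or Y-like dendrite type.
5. Run the model with retinal conductances at the R sites, then at all R+U sites, treating F2 sites as inhibitory. The difference captures classification uncertainty alone.

Do not simply scale the conductances by a borrowed correction. The overcount has no established size, and findings differ among laboratories. Have a colleague grade your confirmed interneuron terminals blind to learn how often they pass for retinal. Until the screening is finished, describe the model's inputs as putatively retinal and possibly including interneuron terminals.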